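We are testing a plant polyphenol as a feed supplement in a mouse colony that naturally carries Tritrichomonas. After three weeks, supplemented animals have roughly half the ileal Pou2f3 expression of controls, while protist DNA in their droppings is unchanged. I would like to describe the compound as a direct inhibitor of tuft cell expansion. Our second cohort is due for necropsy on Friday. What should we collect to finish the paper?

Calling this a direct inhibitor now could credit the compound with an effect on the host when it has merely thinned out the protists. Droppings can give a steady signal during a cecal decline, and tuft transcripts follow cecal burden more closely.

On Friday, take cecal contents, droppings and distal ileum from every animal. Bead-beat about 150 mg of contents, heat for five minutes at 95°C, beat again and purify the DNA. Measure Tritrichomonas ribosomal DNA copies against an amplicon dilution series, then model Pou2f3 on cecal copies, supplement and sex. Do not substitute ileal qPCR, which is unreliable, or cecal succinate, which may stay elevated regardless.

If fewer cecal protists account for the difference, your inhibitor claim lacks support. If a difference persists at matched burdens, give 100 mM succinate in drinking water for four weeks, with and without the supplement, to test host responsiveness. That high dose could conceal partial inhibition.

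The evidence for this sampling problem is thin and does not cover supplements, so compare how well each sample type predicts your transcripts.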